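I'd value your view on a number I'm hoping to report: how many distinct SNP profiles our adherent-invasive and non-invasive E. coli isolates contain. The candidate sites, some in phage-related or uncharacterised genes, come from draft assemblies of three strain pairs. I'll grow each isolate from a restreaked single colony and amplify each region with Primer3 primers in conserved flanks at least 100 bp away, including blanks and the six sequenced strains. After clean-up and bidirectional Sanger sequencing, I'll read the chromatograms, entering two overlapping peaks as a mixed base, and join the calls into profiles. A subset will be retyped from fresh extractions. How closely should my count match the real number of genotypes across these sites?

Two overlapping peaks stand out, because a colony-purified haploid should give one base per locus. Could they be PCR or sequencing artefacts that invent profiles? A polymerase error would have to arise almost immediately from very few templates to make a substantial peak, and your extracts will contain thousands of genomes or more. Sequencing noise seldom recurs at the same position on both strands, and your sites lie beyond the messy start of the read. Restreaking, blanks and fresh extractions cover mixed cultures and contamination.

So a double peak seen in both directions is very probably real, most likely from two differing copies of the gene. That is quite plausible for phage-related sequence, which draft assemblies can collapse. An isolate carrying both bases differs genetically from one carrying only one, so it deserves its own profile.

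I'd expect your count to match the real number closely, and quite possibly exactly. Report it as distinct SNP profiles across these sites, state how mixed bases were coded, and give the retyping concordance.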